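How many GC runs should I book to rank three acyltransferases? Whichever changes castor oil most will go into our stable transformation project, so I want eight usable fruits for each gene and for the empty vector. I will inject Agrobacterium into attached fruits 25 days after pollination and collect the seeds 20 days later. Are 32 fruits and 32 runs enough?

Book 32 runs, but change the injections, or you may have nothing to rank. Seeds injected at 20–30 days nearly all abort within 20 days. Inject the endosperm at about 40 days, when oil synthesis is fastest. Even with a dilute suspension and a second hole to release pressure, expect to lose half or slightly more. Budgeting for 40% survival means 8 ÷ 0.4 = 20 fruits per group, or 80 altogether, plus extras for survivors that do not express. This timing has limited support, so check survival in your cultivar first.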